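Anyone staining schistosome larvae would assume that brilliant cilia mean the tubulin antibody has worked throughout. Yet I read that the protease used to open these worms often erases nerve labeling, probably by digesting the antibody's targets there. The general point seems to be that a preparation's toughest feature cannot vouch for its frailest.

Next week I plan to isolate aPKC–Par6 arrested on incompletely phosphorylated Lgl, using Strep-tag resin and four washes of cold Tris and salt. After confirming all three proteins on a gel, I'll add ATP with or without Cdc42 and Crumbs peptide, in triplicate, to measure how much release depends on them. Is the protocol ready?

My gel, like those cilia, reports only what withstands preparation. What I can't see is the kinase's leftover ADP, which probably diffuses away during washing. ATP would then have no slow exchange to wait for. With most kinase leaving on ATP alone, I would underrate the regulators or go hunting for a lost inhibitory protein.

The microscopist can omit the protease. I need my washes, so I'll repair the loss afterwards. Half the resin will get 10 µM ADP in buffer containing 10 mM MgCl₂, for long enough that further loading no longer reduces ATP-only release. I'll then add 100 µM ATP directly, with or without regulators, and compare loaded and unloaded resin over 15 minutes at 16 °C.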